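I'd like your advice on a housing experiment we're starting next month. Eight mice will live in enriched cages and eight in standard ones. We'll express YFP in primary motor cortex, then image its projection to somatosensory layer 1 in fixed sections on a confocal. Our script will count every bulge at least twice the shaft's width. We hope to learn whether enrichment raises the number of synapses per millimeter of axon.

No width threshold guarantees a synapse, and your script will overlook any between bulges. On these axons, roughly six in ten swellings are likely to be synaptic, but that is a one-mouse estimate and laboratories' results disagree, so check your own comparison.

Rescale each group's density by the fraction of bulges that are synaptic, divided by the fraction of presynaptic sites detected. Sweep both widely, independently for each housing condition. If the effect can disappear, measure both with correlated electron microscopy. If it persists, or that is impractical, report varicosities per millimeter with the sweep's range.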